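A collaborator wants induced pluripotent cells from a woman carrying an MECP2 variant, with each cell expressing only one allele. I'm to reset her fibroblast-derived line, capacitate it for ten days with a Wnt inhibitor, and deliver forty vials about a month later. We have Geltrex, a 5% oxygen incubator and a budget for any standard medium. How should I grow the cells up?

The open choice is how to keep a state once I've produced it. My instinct is to stay close to the conditions that produced it, but acquisition and retention can have different requirements. Choosing by continuity could cost me the state without any obvious change in growth.

That instinct points to XAF, which continues Wnt inhibition with XAV939 alongside Activin A and FGF2. Yet restored X inactivation wears away faster there than in E8, with XIST extinguished by about fifty days in XAF and maintained in E8. No one has identified the cause, and one line's behaviour is only a warning for this donor's. If hers is similar, I could ship cells expressing both alleles, and the healthy copy could mask the variant's effect.

I'll bank some cells directly after capacitation and put the main culture in E8, feeding daily and passaging with 0.5 mM EDTA. A small XAF culture from the same batch should show whether the ranking holds. On the first day, at three weeks and at freezing, I'll score erosion as the joint loss of XIST clouds and H3K27me3 domains. I won't discard cells merely for biallelic XACT, which may survive new inactivation. I'll freeze the forty vials as early as I can, and confirm monoallelic MECP2 by nascent RNA-FISH before sending them.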